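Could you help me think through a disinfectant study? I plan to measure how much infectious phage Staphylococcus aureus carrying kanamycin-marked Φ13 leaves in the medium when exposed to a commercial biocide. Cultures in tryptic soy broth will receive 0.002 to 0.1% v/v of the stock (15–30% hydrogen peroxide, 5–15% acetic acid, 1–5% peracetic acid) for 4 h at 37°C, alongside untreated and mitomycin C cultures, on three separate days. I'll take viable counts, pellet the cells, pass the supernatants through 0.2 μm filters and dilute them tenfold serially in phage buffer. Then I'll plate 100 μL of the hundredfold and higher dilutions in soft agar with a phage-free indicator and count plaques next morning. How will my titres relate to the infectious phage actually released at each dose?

Your treated cultures differ from both controls in containing oxidant, so any killing of released phage would not cancel in the comparison. The top dose supplies roughly 4 to 9 mM hydrogen peroxide and 0.1 to 0.7 mM peracetic acid. That much peracetic acid could inactivate phage in clean water, but tryptic soy broth contains an excess of methionine and other oxidisable material, which should consume it quickly. S. aureus catalase should meanwhile remove most of the peroxide in a reasonably dense culture. Induced phage take roughly an hour or more to emerge, so they should largely miss the exposure. The few millimolar of acetic acid, at most, is buffered by the broth.

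Carryover could also harm the indicator, since filtration doesn't remove biocide. But even with no decay, your hundredfold dilution contains under 0.1 mM peroxide and 7 µM peracetic acid, and the soft agar dilutes these roughly thirtyfold more. That is too little to matter.

Finally, some phage will adsorb to cells and debris and be lost with the pellet. This need not cancel exactly when cell densities differ, so I wouldn't interpret small differences as changes in production per cell. It is unlikely to disguise substantial induction, however, and the phage remaining free is what you set out to measure.

I would expect your titres to track the free infectious phage at each dose reasonably well, somewhat below total release but without a large biocide artefact. One plaque at the hundredfold dilution represents 10³ PFU/mL, so blank plates mean a titre below roughly that level. If titres and viable counts both fall at the top dose, the likeliest reason is that cells died before making phage. Spiking a known titre into that dose's spent medium would confirm that residual oxidant wasn't responsible.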